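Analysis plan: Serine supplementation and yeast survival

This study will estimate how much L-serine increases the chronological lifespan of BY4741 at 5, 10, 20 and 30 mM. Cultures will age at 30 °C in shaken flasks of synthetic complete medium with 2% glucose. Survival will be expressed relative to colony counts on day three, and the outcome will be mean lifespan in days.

Triplicate untreated cultures will provide the reference for triplicates of L-serine and D-serine at every dose. D-serine will not be the sole baseline because, although inactive at 5 mM, it prolongs life at 10–30 mM and would bias those estimates downward. We will report D minus untreated as the control's effect and L minus D as the stereospecific advantage, with confidence intervals for all contrasts. Effects specific to L-serine will be tested first at 5 mM. The primary estimate of benefit at each concentration will be L minus untreated.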